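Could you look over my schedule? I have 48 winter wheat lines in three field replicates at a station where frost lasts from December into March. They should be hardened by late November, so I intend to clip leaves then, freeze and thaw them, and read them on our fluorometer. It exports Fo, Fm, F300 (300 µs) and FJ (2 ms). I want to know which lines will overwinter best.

These signals come from thylakoid membranes, which may reflect whole-plant hardiness only after repeated natural freezing. November readings would probably predict survival weakly, so clip undamaged leaves in February instead.

After freeze-thawing, calculate VJ = (FJ−Fo)/(Fm−Fo) and Mo = 4(F300−Fo)/(Fm−Fo). Favor lines with high trapping, TR = Fo(1−Fo/Fm), electron transport, TR(1−VJ), and reaction-center density, TR×VJ/Mo.

Across line means, all three should correlate negatively with dissipation, Fo−TR. If signs are positive or mixed, sample again later. This screen was devised retrospectively, so verify key selections by whole-plant regrowth.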